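Anyone who knows that alkali separates DNA strands might declare it useless for a sequencing method that needs them paired. Yet certain alkaline extracts of bacterial cultures, once cleaned, sequence well. Enough usable DNA persists or re-forms, by an unknown route.

Botanists meet a similar surprise. Alkali strips pectin of the chemical groups that one antibody prefers, but that antibody still finds pectin in alkaline extracts of spikemoss. In both cases, plausible chemistry exaggerates how much a detector will miss.

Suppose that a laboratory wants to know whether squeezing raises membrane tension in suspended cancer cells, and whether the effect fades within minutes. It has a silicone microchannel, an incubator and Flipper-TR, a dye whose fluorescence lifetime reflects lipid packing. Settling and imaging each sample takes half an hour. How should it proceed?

Stopping the clock requires another apparently ruinous treatment, which may likewise spare enough to read. Here that treatment is chemical fixation, and rejecting it would mean imaging recovered cells and missing the response.

The analogies cannot guarantee success, but limited direct evidence shows that Flipper-TR differences can survive paraformaldehyde. Stain living cells with 1 µM dye for 40 minutes at 37 °C. Fix portions before squeezing, immediately afterwards and ten minutes later, each in 4% paraformaldehyde for 15 minutes. Identically fix cells in normal saline and cells swollen in half-strength saline. Provided that the swollen cells show longer lifetimes, read the timed series as relative changes consistent with altered tension.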